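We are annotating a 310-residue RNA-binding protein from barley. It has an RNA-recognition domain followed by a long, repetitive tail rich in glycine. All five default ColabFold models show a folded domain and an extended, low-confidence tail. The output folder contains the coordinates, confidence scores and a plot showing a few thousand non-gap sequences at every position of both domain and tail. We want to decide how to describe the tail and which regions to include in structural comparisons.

The analysis will use the existing predictions. Coil in a low-complexity region needs a second look when ColabFold's MMseqs2 search has aligned the neighbouring domain but left the repeats nearly empty. All five models then share the same lack of information, and a Jackhmmer search may change the outcome. Here, thousands of sequences cover the tail itself. That cause is absent, and we do not plan another search.

We will first report alignment depth and mean pLDDT separately for the domain and the tail. We will then set the domain boundary from pLDDT and predicted aligned error, and use only the folded domain in superpositions. The tail's coordinates will be excluded from measurements of distances and contacts, because its path in any one model is unreliable.

The annotation will describe the tail as predicted to be disordered, which is common in glycine-rich RNA-binding proteins. Should a later conclusion depend on that assignment, we will test it against NMR chemical shifts measured under the relevant solution conditions.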